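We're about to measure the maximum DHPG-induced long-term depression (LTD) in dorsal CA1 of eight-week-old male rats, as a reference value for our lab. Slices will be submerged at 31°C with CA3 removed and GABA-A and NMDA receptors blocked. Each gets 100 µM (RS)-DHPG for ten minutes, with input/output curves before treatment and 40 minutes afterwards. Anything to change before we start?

You intend to report a maximum, but nothing in the design shows the response levelling off. A single dose always gives a number, and that number looks equally convincing whether it comes from the slope or the top of the curve.

Yours would come from the slope, making your reference value roughly twofold too low, though the shortfall may vary with how you cut the slices. Although 100 µM nearly saturates receptor assays, the EC50 for dorsal LTD is about 120 µM. The reason for the gap isn't known.

Raise the concentration to 1 mM, dissolving about 3.7 mg freshly in 20 mL of saline and checking the pH. Give separate slices 3 mM, and use the word "maximum" only if the two agree. Selectivity is untested that high, so also confirm that fibre volleys hold steady and that blocking both mGlu1 and mGlu5 prevents the depression.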